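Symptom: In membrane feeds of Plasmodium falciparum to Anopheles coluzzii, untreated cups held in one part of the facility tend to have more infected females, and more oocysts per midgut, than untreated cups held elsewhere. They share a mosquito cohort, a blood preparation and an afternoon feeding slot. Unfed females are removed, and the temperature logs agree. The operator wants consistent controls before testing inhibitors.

Likely cause: Check whether the more infected cups sit in darkness around the meal. This raises prevalence and intensity even when feeding hour and meal size match, so stricter sorting of engorged females will not help.

Remedy: Darken every cup from three hours before feeding, cover with foil during the meal, and enclose for about 18 hours afterwards before resuming 12:12 lighting. Put controls and treatments in each location.

Confirmation: Evidence is limited to one laboratory, so compare dark and lit cups from one cohort in one incubator over several feeds.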